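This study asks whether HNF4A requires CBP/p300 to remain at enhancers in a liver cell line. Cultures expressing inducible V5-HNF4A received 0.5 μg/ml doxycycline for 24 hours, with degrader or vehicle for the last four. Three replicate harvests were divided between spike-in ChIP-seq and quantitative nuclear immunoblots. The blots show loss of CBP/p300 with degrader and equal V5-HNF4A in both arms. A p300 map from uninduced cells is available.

The arms will be compared directly at the common doxycycline dose. Separate inducer doses are needed when a drug changes transgene expression, as CBP/p300 degradation can, because surplus protein may conceal weakened binding even after spike-in scaling. Here, nuclear V5-HNF4A is equal in the very harvests used for ChIP, so no retitration is required.

1. We will scale each library by its spike-in reads and count signal over one shared set of regions.
2. We will classify regions as p300-rich or p300-poor using the map from uninduced cells.
3. Within each class, we will calculate log2(degrader signal / vehicle signal) for each replicate and report the mean with its confidence interval. Peak numbers will not serve as the measure of occupancy.

A selective decline at p300-rich regions will support cofactor dependence. Preserved signal, with a narrow interval, will be taken to mean that CBP/p300 is largely dispensable for maintaining HNF4A occupancy over four hours. We will seek corroboration with a catalytic inhibitor, measuring nuclear V5-HNF4A in those samples as well.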